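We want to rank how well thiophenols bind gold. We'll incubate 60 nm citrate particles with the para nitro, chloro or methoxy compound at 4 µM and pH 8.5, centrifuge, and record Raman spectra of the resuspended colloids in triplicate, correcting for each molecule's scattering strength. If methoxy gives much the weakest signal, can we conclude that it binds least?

Your comparison treats the carrier as constant while varying its coating. Yet when binding removes charges that hold particles apart, it also changes how many remain suspended to be measured.

Methoxythiophenol displaces citrate and leaves most of the gold unrecoverable after centrifugation. You could thus read a consequence of binding as failure to bind, while surviving clusters would distort the enhancement too.

Colloid survival follows the Hammett constant, regardless of how hydrophilic the group seems. Electron withdrawal maintains negative charge, and donation by methoxy, hydroxy or amino leads to aggregation. Build your suspension series from strongly positive σp, namely nitro, cyano and trifluoromethyl, and then select measurable bands. Chloro is also stable. Compare signals only where resuspended absorbance near 539 nm matches an identically treated uncoated sample, and report methoxy's binding as undetermined by this method.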